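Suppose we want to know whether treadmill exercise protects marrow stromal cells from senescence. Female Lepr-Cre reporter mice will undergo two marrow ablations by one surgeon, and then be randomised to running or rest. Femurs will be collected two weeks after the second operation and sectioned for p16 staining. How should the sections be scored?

Uneven surgery is the obvious worry, but randomising afterwards keeps it from systematically favouring either group. The harder matter is that cells have time to change between being labelled and being counted. A stable label goes on reporting wherever it ends up. When plasma cells are assayed in tiny capture particles, for example, antibody from one can lodge on another's particle and be credited to a cell that secreted none.

Here the label is handed down from stromal cells to the adipocytes they become. After repeated ablation, those adipocytes hold most of the lineage's p16. If running merely reduced marrow fat, a pooled count would fall, and we would wrongly announce protection of stroma.

The two types must therefore be scored separately. Add perilipin and LepR antibodies, and inspect z-stacks, because an adipocyte's flattened nucleus can pass for a stromal neighbour's. Tabulate total and p16-positive cells per marrow area for each type and animal. Make the primary outcome the positive fraction among perilipin-negative, LepR-positive cells, and report adipocyte numbers beside it.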